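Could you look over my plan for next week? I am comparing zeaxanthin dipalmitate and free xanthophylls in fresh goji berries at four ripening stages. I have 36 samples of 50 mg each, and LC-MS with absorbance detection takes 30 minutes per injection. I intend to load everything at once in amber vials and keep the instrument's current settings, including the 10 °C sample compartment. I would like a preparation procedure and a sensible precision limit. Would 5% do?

The most important change is to raise the compartment to 20 °C. At 10 °C, a rich extract can lose a third to a half of its diester signal within six hours, and your queue lasts eighteen. The ester probably crystallizes, although that has not been shown directly. Amber vials will not help with this, and it can happen with MTBE in the solvent.

1. Extract each sample in about 0.625 mL of 2:1 ethanol:hexane, giving 80 mg/mL. Loads above 150 mg/mL risk saturation. Add 0.1–0.2% butylated hydroxytoluene to take care of oxidation.
2. Partition with water and hexane, extract again with hexane, and pool the organic layers. Evaporate under nitrogen and keep the residues dry at −20 °C.
3. When you are ready to inject, dissolve each residue in 0.3 mL of MTBE, add 0.6 mL of ethanol, and filter.
4. Confirm that the compartment has reached 20 °C before loading.
5. Wherever the diester dominates, as it should in ripe fruit, also run a tenfold dilution to keep the detector in range.
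6. Before the real batch, inject your most concentrated extract on loading and then hourly for the whole planned duration, counting the dilutions. Stability much beyond a day is not established, so split the batch if necessary. Regress each compound's area on time and take 100 × slope / intercept as its percent drift per hour.
7. Suspect precipitation if the diester drops while the free xanthophylls do not. A parallel drop at 450 nm argues against an ion source problem. Warm that vial to room temperature, mix, and reinject. If the area returns, use a warmer compartment, dilute, or increase MTBE while the peaks remain well shaped.
8. With drift eliminated, measure repeatability and derive separate limits for trend and scatter. Do not count on 5%. Mass spectrometric areas for apolar carotenoids can scatter by around 20%, and absorbance is likely to be tighter.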